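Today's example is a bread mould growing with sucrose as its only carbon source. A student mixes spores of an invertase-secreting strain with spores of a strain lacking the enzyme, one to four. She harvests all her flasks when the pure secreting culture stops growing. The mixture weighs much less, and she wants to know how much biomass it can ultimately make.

She cannot tell yet. Four fifths of her inoculum consumes sugar without paying for its release. In Bacillus living on protein, that proportion can stall both partners, even across a membrane, where compartment volumes set the ratio at equal densities. But results differ between organisms, and fungal mixtures sometimes catch up or even come out ahead. One early weighing cannot separate those outcomes. She should test several spore ratios at several sucrose concentrations in identical flasks, harvest replicates until each mixture stops gaining mass, and compare those plateaus with the pure producer's.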